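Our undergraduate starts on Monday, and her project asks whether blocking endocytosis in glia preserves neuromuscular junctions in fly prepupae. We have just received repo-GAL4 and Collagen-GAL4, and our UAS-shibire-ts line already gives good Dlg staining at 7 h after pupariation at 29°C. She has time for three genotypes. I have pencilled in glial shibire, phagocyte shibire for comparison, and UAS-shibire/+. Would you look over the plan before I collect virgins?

Replace the phagocyte group with repo-GAL4 outcrossed to your background strain. The glial driver alone can preserve half the junctions or more at that stage, although UAS-shibire/+ shows hardly any postsynaptic arrest. With your current choices, she could get a striking result that owes nothing to endocytosis.

Have her rear the three genotypes concurrently at 18°C and warm them together as white prepupae. After 7 h at 29°C, she should tally A3 muscle 4 junctions with uninterrupted Dlg around the boutons and no filopodia. Any HRP scoring should stay separate. Her effect is the glial shibire proportion less the greater control proportion, with a confidence interval clustered by animal. She should also compare developmental landmarks to exclude a general lag.

Little is known about how widely this baseline applies, so her measurement of your new stock decides the next move. A value near zero settles the matter, whereas a high value means backcrossing or finding another driver. As soon as time allows, test Gliotactin-GAL4 alone, since a glial claim will need support from a second driver with little background arrest.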